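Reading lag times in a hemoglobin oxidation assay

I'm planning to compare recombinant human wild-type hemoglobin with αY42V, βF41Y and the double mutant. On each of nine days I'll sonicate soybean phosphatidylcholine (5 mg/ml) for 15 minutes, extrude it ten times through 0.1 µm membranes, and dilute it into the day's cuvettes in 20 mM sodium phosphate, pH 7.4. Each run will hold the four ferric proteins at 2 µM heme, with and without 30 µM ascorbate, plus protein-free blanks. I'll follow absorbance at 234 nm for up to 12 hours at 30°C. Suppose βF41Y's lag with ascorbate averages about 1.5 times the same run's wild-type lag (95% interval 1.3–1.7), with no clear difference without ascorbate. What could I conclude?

The 234 nm assay relies on polyunsaturated lipid forming conjugated dienes in a reasonably transparent sample. Soybean phosphatidylcholine is rich in linoleate, and extrusion limits scattering, so your material suits it.

Lag does depend on seed peroxides, which will vary with each day's sonication and could shift absolute lags considerably. However, all four proteins share that day's liposomes, and you compare within runs. To create your result, batch variation would have to favour βF41Y consistently across nine preparations. Any variation in the ratio between batches is already reflected in your interval.

Ascorbate also absorbs at 234 nm, but consuming 30 µM should change the signal by only roughly 0.1. That early drift is small beside diene propagation and is unlikely to produce a 50% longer lag.

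You could conclude that, with ascorbate present, βF41Y delays the onset of lipid oxidation by about 50% (30–70%) relative to wild type under these conditions. This fits the added tyrosine helping ascorbate reduce ferryl heme, although lag times alone do not establish that mechanism. You have no evidence of an advantage without ascorbate, and comparing the two within-run ratios directly would quantify how much the benefit depends on it.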